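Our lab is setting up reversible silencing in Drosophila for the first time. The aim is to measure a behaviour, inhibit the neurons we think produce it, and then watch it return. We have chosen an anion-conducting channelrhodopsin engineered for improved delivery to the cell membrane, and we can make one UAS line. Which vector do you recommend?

Choose a 5×UAS vector such as pUAST-attB. An opsin that traffics well needs less expression than its parent, and pairing it with 20×UAS can alter behaviour before the light ever comes on, undermining your whole comparison.

Treat this as a starting point, because the evidence covers only Aion in one larval circuit and weak drivers may need more. Test dark-reared, retinal-fed animals alongside parental and no-retinal controls first. If their behaviour differs, rule out light leaks and lower expression. Strengthen expression only when that baseline is normal and inhibition is too weak.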